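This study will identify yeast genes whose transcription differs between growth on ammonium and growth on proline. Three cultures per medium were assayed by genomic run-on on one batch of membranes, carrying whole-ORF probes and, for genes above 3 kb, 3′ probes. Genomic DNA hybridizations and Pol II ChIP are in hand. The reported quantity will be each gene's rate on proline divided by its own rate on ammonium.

We will calculate ordinary fold changes. Run-on signal's excess decline with ORF length needs correcting against ChIP when rates of different genes are compared. Here each gene is its own reference, with identical length and probe in both media, so a constant bias cancels in the ratio.

We will therefore divide each spot by its membrane's genomic DNA signal, normalize across samples, and subtract the mean log2 value on ammonium from that on proline. Replicates will supply the error estimates for testing, with false discovery rate control. No length curves will be fitted.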